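How can a working process escape notice? Yeast that store fat solely as steryl esters build few droplets at 30°C, and removing the assembly protein seipin seems to matter little. Warming to 37°C raises droplet numbers and reveals its importance, probably in part by adding to the load.

In male rats, switching on spinal astrocytes, a kind of support cell, heightens sensitivity to touch. Give the activating drug under anaesthesia and the effect can vanish, probably because it needs touch and movement in the first minutes. Both outcomes depend on what else is happening during the test.

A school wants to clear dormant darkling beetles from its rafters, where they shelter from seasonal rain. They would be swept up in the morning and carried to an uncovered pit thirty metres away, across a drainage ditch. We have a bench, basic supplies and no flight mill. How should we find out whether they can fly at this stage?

An ability will be assessed indoors, but must be predicted under harsher conditions. Leave those conditions out, and whatever they trigger can appear absent.

- The cool culture and anaesthetized rat match a beetle given the familiar toss in a dry room.
- Warmth and touch match rain falling into the pit.
- The overlooked effects match flight, whose apparent absence would make the pit seem secure.

The cases share no known mechanism, so the stimulus must come from the beetles' own habits.

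Tossing can draw no response from dormant darkling beetles that are capable fliers. They take off from wet surfaces, probably from an urge to get dry. Put an earthen tile in a tray and half cover it with water, leaving a moat all round to discourage walking away. Place about twenty randomly chosen beetles on top and count those that fly off. Takeoffs establish that they can fly, although the distance they can cover needs a separate test.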